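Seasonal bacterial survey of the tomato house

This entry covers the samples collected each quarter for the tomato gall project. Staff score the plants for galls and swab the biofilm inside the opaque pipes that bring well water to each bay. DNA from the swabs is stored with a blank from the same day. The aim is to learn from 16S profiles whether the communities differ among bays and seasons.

1. Use standard V4 primers, because supply-pipe swabs contain no tomato tissue to crowd out bacterial reads.
2. Clean, index and sequence with the blank, since swabs are easily contaminated.
3. Classify the reads and compare at equal depth, so that sequencing effort does not mimic diversity.
4. Reserve host suppression for plant tissue extracts, where organelle genes dominate. There, pilot V5–V7 primers with size selection, adding host-matched C3-spacer blockers if host reads remain high. Labs report mixed success, so verify it for each tissue. These swabs need none of it.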